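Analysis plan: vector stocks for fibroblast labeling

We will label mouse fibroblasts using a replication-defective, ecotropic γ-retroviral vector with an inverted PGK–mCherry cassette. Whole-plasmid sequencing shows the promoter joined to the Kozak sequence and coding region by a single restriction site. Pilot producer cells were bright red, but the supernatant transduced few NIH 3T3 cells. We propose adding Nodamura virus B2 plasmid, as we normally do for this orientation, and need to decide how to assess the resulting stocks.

The promoter runs straight into mCherry, with nothing between them to terminate transcription. The bright producers agree with this map. Full-length antisense RNA is therefore available to pair with the genome, and B2 is an appropriate way to suppress the response to that double-stranded RNA.

B2 can become a liability when an intron bearing an antisense polyadenylation signal already prevents the duplex from forming. This plasmid has no such element, so we will add B2 as proposed.

1. We will prepare at least three matched pairs of stocks. One member will receive B2 plasmid at half the transfer plasmid mass, and the other will receive that amount of empty plasmid.
2. We will apply serial dilutions to NIH 3T3 cells and analyze wells that are less than 20% mCherry-positive.
3. We will obtain transducing units per mL by multiplying the positive fraction by cells seeded and dividing by the inoculum in mL.
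4. We will report each pair's titer ratio and retain B2 if the gain is consistent. We anticipate a partial recovery of yield.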